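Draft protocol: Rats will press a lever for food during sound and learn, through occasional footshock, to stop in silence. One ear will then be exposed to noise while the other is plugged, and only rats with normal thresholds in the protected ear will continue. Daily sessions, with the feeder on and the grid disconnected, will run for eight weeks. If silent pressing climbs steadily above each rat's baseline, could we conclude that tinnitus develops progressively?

Comments: The obvious objection is that deafened rats might confuse sound with silence, but each will have one normally hearing ear. My concern is that time since injury is also time since the last penalty.

Whenever a deterrent is withdrawn, the behavior it deterred tends to return as unpunished attempts accumulate. That produces a rising curve with no disease behind it. With the grid disconnected, silent pressing would probably climb in unexposed rats too, so your result could not establish progressive tinnitus, or any tinnitus.

In the related licking task, shock removal takes even shams over the baseline cutoff. Keeping limited shock holds them below it, and tinnitus-like responding can still persist. That balance isn't established here for lever pressing or one-sided exposure, so keep the punishment and verify it:

1. Use the weakest one-second shock that interrupts pressing, and withhold it during the first two seconds of silence.
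2. Start from the licking task's limits, punishing at most half of silent responses, with no more than two shocks per preceding sound band and ten per session.
3. Set each cutoff at the upper limit of four stable sessions on that schedule.
4. Add sham-exposed rats, and leave the grid connected, with schedule and current unchanged, for both groups throughout.
5. Interpret a rise as tinnitus-like only if the shams stay within their cutoffs and pressing during sound is unchanged.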